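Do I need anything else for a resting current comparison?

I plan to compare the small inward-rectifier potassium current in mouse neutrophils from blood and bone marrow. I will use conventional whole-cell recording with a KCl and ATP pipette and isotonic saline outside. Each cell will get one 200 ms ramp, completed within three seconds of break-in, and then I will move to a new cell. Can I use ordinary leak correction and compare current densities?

Best answer: Yes, that plan is fine.

Small cation currents become difficult to measure in neutrophils when a conventional recording runs for minutes. In cells dialysed with ATP-containing solution, a "swelling-activated" anion current builds up after break-in, even if the bath is a little hypertonic. Swapping chloride for gluconate does not eliminate it, because gluconate permeates too. That is why longer experiments call for perforated patch, or for gluconate solutions with the blocker NPPB.

Your only ramp is over within three seconds of rupture. At that point the anion current has not yet developed, and the cells have been sitting in isotonic saline beforehand. A blocker would have nothing to remove, and you would have to show that it left your potassium channels alone. You have no reason to change recording configuration either.

Keep your KCl pipette and normal bath, and leave out NPPB. Apply your usual seal criteria and leak correction, divide each current by the cell's capacitance, and compare the blood and marrow cells at the same voltage.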